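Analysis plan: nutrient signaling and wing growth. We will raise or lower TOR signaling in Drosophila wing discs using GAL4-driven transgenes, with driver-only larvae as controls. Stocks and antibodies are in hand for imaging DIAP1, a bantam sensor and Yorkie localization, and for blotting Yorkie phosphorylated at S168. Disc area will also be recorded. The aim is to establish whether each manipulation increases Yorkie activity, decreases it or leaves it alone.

These signals arise either before Yorkie binds its targets or after they are transcribed, and TOR can uncouple both kinds from Yorkie activity. Excess TOR signaling depresses DIAP1 protein and bantam activity with no detectable change in Yorkie output. Both protect against apoptosis, so a response favoring death could suppress them together. TOR inhibition instead leaves Yorkie more nuclear and less phosphorylated, yet less bound to its targets and less productive.

**Primary outcome.** Our conclusion will rest on fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer reporter. An unchanged reporter will count only if Yorkie knockdown lowers it. Flat ex-lacZ at 25°C will be inconclusive alone, since detecting TOR inhibition may require stronger induction at 29°C.

**Supporting outcomes.** DIAP1 protein will be compared with diap1 transcription, and loss of protein alone will suggest regulation outside Yorkie. Localization and S168 phosphorylation will be interpreted only with the reporters. We will score the pouch separately, because unproductive nuclear accumulation is not expected in hinge or body wall.

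**Conflicting outcomes.** We will measure enhancer occupancy by chromatin immunoprecipitation, using 150–200 discs per genotype. Normal diap1 enrichment is only two- to threefold, making IgG, unrelated-locus and Yorkie-knockdown controls essential. To secure enough tissue, TOR inhibition will be induced across grown discs 8–10 hours before collection.

**Growth.** High-TOR discs will be stained for active caspase even if their size is normal. We will restore DIAP1 or bantam at doses that do not enlarge control discs, and take enlargement as evidence that death was masking growth.

**Decision rule.** Reduced Yorkie activity requires falling reporters, preferably with lower occupancy and unaffected unrelated genes. DIAP1 and bantam decreases alone will be reported as such, with a Yorkie-independent explanation favored under high TOR. That explanation rests on limited, largely qualitative evidence, and its mechanism is unknown.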